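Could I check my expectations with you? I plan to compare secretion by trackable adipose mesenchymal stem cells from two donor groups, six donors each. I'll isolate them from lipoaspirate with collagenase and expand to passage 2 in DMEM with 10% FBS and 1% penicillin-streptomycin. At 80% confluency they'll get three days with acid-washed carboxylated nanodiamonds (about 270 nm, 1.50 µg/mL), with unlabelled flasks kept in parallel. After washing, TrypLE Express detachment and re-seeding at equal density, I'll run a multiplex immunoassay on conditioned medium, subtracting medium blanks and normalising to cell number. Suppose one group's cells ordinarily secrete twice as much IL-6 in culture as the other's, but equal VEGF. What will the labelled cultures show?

Let's start with how much material the cells receive, because particle uptake could stress them, and both IL-6 and VEGF respond to stress. Treating a 270 nm diamond as a sphere, we get roughly 36 femtograms per particle, so 1.50 µg/mL is about 40 million particles per mL. With roughly 100,000 cells per mL of medium, we are offering about 400 particles per cell. Even complete uptake would fill well under 1% of a cell's volume. Carboxylated diamond is also chemically inert and does not dissolve to release reactive ions, while acid washing removes metal and graphitic residues. That gives us little reason to expect substantial activation.

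Now we can ask how large an effect would mislead us. If labelling changed secretion by the same proportion in both groups, the ratio would survive. To erase the IL-6 difference, it would have to double output selectively in the lower group, halve it in the higher group, or add enough to swamp both. None is likely at this load, and your parallel unlabelled flasks would reveal a shift of that size.

We might also wonder whether the diamonds could adsorb cytokines and lower the readings. But they have already spent three days becoming coated with serum protein, and we then wash, detach and re-seed before collecting medium. Most remaining particles are inside cells, leaving very little free surface to capture IL-6 or VEGF.

So we should expect the labelled cultures to show about twice as much IL-6 per cell in the higher-secreting group, and about equal VEGF in both. Each donor's labelled cells should read close to their unlabelled counterparts, and your plan can go ahead as described.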